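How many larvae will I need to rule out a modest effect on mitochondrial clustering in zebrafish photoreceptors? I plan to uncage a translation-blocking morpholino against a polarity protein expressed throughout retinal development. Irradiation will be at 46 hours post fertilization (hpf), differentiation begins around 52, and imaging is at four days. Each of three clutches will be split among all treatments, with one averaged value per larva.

**Best answer:** People will warn you against counting cells as replicates, but your per-larva averages take care of that. A power calculation also assumes that the treatment has taken hold when it matters, and yours only prevents replacement of something already there. Such treatments act no faster than the old material disappears.

Six hours after irradiation, your cells will probably still hold enough protein to polarize. That pushes any effect toward zero, and extra larvae would only tighten the confidence interval around a misleading negative.

Settle the timing before the sample size. Photoreceptor polarity knockdowns can need almost a day's head start, with ten hours producing little or no phenotype, so uncage at about 30 hpf. Since the best time for your target is uncertain, pilot 24, 30, 36 and 42 hpf, checking protein staining at 52 hpf and layering at four days. Take the latest time that gives depletion and a clear apical defect in a layered retina, and calculate your numbers from the variation in that group.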